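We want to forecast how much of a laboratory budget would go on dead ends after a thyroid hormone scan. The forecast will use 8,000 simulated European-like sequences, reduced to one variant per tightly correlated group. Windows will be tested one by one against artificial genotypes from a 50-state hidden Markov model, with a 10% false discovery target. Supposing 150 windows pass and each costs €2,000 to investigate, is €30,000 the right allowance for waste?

Expected waste is roughly cost per window × windows selected × actual false discovery rate. The last factor needs deriving.

A noncausal window can score well through chance or correlation with causal variants. Artificial controls, called knockoffs, are meant to enjoy the same opportunities. With five valid controls, a noncausal window wins one time in six, and a control wins five times in six. Thus K control wins imply about K/5 false real wins.

Any such accounting needs a fair contest. In thinned, simulated European-like sequences tested window by window, 50-state hidden Markov knockoffs exceed the target for rare and common variants alike, so €30,000 is too little. Five sequential regression sets meet the target there, as follows.

1. Keep one variant per cluster at |r| > 0.75. Hits then implicate whole clusters.
2. Regress each variant in turn on its most correlated neighbours and their existing knockoffs. Allow up to n^(1/3) neighbours for n people, here 20, within 100 kb and with |r| > 0.05. Add permuted residuals to the fitted values, making five sets jointly.
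3. Calculate T = −log10(p) identically for real and control windows, adjusting for ten leading ancestry principal components.
4. Take each window's largest T minus the median of the others as its margin. Among margins of at least t, count R real and K control winners.
5. Add one to K for protection, divide by five, and compare with R. Select real winners at the smallest t giving (1 + K)/(5 × max(1, R)) ≤ 0.10.

Before budgeting, simulate a few hundred traits with known causal variants on a typical 200 kb of your genotypes. Average the noncausal fraction of selections separately for rare and common variants, counting empty selections as zero. Strengthen the signal if hardly anything passes. If either average exceeds 10% beyond simulation error, cost each class at its simulated rate, or adopt the five steps, recheck and cost the new list.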